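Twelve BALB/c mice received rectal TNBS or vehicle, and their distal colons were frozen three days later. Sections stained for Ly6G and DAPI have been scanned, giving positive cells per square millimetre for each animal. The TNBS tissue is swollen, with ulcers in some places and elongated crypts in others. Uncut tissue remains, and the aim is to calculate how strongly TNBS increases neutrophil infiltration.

Restain with EpCAM, neutrophil elastase and DAPI, and count only elastase-positive cells that lack EpCAM. The reason follows from what the original density contains:

D = (N + pE) / (L × t).

Here N is neutrophils, E is epithelial cells, p is their Ly6G-positive fraction, L is muscularis mucosae length, and t is mean tissue thickness.

Proximally, p is near zero. Distally it is substantial, since absorptive colonocytes there are rich in Ly6G RNA and protein before any injury. With N tiny in healthy tissue, pE could dominate, although the size of this imaging error has not been measured.

Ulcers reduce pE, while epithelial expansion can raise it, so vehicle animals provide no constant to subtract. Excluding epithelium removes pE directly, and elastase independently identifies N. Where the two touch, as in crypt abscesses, count manually using ring-shaped or lobed nuclei.

Finally, oedema increases t and lowers D even when cell numbers are unchanged. Report N/L per mouse, sampled at one distance from the anus. As a check, N/L should approach zero in untreated distal colon.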